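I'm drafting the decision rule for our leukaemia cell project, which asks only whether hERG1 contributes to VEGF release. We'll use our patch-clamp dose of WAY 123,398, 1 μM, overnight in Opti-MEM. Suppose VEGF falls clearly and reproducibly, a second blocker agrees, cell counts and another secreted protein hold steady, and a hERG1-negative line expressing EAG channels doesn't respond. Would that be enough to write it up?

Yes, it would. This dose of WAY loses much of its block in warm Opti-MEM, which matters when secretion doesn't change or when you want the full size of the channel's contribution. You are describing a clear decrease, supported by specificity controls, and asking only whether the channel contributes. Weakened block would understate that effect, so you need no higher dose or extra recordings to answer the question. Run the experiment as designed and, given that outcome, report that hERG1 contributes to VEGF release.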